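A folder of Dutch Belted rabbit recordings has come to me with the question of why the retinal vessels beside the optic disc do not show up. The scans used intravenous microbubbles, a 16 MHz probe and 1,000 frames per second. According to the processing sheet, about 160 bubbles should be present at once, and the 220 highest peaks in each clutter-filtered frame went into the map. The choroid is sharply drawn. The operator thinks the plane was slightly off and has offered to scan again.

A map like this is built from whichever peaks survive a brightness ranking, whether they are bubbles, tissue residue or noise. Weak retinal echoes could thus fall below 220th place even with only 160 real bubbles present. That account is plausible but not well established, so I will test it before booking another scan.

I will disable only the count limit and compare retina with vitreous. Vessel-shaped paths above the vitreous background would mean that the plane was adequate and the software dropped the layer.

False positions will flood in as well, making that picture unfit for numbers. For those, I must suppress interference ahead of localization. My sequence will be phase correlation registration, singular value filtering over about 800 frames at the first inflection, a high-pass near 50 Hz if tissue survives (lower for slow flow), and subtraction of the vitreous intensity standard deviation. I will then fit Gaussians to each flow direction with the limit still off, pair detections by optimal assignment, and discard tracks shorter than 10 consecutive frames. The vitreous should end up nearly bare.

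Should the retina still fail to appear, I will review filter losses and whether we missed the rabbit's horizontal vascular band.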